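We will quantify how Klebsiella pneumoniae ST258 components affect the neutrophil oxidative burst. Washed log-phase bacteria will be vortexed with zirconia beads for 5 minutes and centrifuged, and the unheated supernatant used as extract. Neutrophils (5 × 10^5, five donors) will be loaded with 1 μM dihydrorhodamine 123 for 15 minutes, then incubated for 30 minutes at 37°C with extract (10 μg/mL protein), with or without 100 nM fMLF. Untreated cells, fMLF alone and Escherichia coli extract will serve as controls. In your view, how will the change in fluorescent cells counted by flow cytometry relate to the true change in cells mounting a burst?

Let's start with what dihydrorhodamine needs: peroxide and peroxidase activity in a loaded cell. The assay was built around neutrophils, and ours supply both. What's new is an unheated bacterial extract, which will contain active catalase. Could that remove the peroxide and imitate suppression?

We can size it roughly. At tens of units of catalase per milligram of crude protein, 10 μg/mL gives us a few tenths of a unit per millilitre. That clears extracellular peroxide over many minutes, whereas deliberate quenching typically takes hundreds of units or more. The enzyme also stays largely outside, while the probe reacts inside, close to the source and to abundant myeloperoxidase. Small-molecule scavengers will be too dilute to matter much.

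We should also consider that fMLF gives a weaker burst than the phorbol ester used in diagnostic testing, so some faint responders will fall below our gate. With a fixed gate and fMLF alone as the reference, that is an ordinary detection limit, and fluorescence intensity will show whether cells have merely dimmed.

So we expect the change in fluorescent cells to track the true change in cells mounting an appreciable burst, in direction and approximately in size. A clear fall with ST258 extract would most likely be real suppression.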